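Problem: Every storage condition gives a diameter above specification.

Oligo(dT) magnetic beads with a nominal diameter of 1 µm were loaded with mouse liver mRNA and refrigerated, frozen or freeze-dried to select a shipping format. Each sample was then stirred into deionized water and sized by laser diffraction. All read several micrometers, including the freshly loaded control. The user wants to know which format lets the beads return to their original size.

A size measured in water can reflect agglomeration during the measurement itself. RNA-loaded beads can reach about 3–6 µm there in minutes, more at higher concentration, even with hard stirring. Contrary to salt-screening intuition, they hold near 1.1 µm in Tris with 0.5 M LiCl and 1% SDS, probably because the detergent stabilizes them.

Move all samples, including the control, into that buffer. Storage also causes clumping, especially drying, so probe-sonicate next. Use one minute at about 50 kW/m³ in 0.4 L or, for freeze-dried beads, ten seconds at about 1,350 kW/m³ in 15 mL. Set the power from water's heating rate using P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp.

Read the size immediately and every five minutes under stirring, highest concentration first, and verify it microscopically. Compare formats only once the control stays single.

Before choosing, assay binding capacity and RNA integrity. Capacity after drying or strong sonication is unverified, as is RNA integrity after either dose. Other bead products may behave differently, so give each its own fresh control.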